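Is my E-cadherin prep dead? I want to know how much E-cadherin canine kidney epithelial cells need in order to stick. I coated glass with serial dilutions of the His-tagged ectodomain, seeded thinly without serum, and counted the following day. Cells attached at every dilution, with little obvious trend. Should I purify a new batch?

Keep the prep for now, because a flat curve on glass cannot establish inactivity. Cells seem to supply their own adhesive coat, even when seeded thinly overnight without serum, so they may stick regardless of your dilution. Not every lab sees this, and your line may differ. Try an uncoated coverslip to find out.

The fix is to make cadherin the only foothold. Get glass with hexagonally arranged gold nanodots and treat it with PEG-silane, whose polyethylene glycol chains resist protein adsorption between the dots. Add thiol-nitrilotriacetic acid, then nickel, then ectodomain at 1 µg/mL in PBS overnight at 4°C. The tag belongs at the membrane-proximal end for correct orientation. Wash five times, 15 minutes each, and seed in calcium-containing medium, which cadherins need.

Spacing now sets your dose. Dots d nanometers apart give 1.155 × 10⁶/d² molecules/µm² if each holds one. Begin around the native membrane density and go down until attachment fails. Believe the counts only if cells stop at the pattern's edge and a PEG-only coverslip stays clear throughout.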